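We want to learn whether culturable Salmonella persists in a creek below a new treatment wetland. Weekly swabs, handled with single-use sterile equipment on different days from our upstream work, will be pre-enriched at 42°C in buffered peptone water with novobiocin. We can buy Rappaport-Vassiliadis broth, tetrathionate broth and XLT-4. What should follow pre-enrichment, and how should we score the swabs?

Carryover from upstream samples is the usual fear, but your separate days and disposable equipment cover that.

I would look instead at whether the available tests could overlook the same thing, because then a second negative offers false reassurance. A protein can seem not to bind a sugar in both tethering and competition assays, since neither sees a separate pocket for free sugar. Your two broths both see only cells that withstand selective enrichment, so the wetland could get undeserved credit.

Creek Salmonella can fail in both, possibly from stress, and still grow from the pre-enrichment. When you inoculate the broths, therefore, streak that culture directly onto XLT-4 as well. Incubate at 37°C, inspect at 24 and 48 hours, and confirm suspects by agglutination or PCR. Report a swab as "not detected" only if this plate and both broths yield no Salmonella.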